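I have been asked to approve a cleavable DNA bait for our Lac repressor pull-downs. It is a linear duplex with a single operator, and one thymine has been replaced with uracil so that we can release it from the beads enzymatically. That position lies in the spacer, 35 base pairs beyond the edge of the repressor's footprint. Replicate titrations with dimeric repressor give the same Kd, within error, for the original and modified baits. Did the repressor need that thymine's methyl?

Most people would simply compare the two Kd values. That can mislead at a thymine within a binding site, where losing the methyl may let the complex rearrange and recover the energy. There I would also compare cytosine with 5-methylcytosine and footprint the duplexes free and bound. This thymine, however, is more than three helical turns beyond the bound protein, so there is no interface around it to rearrange. The simple comparison holds. RT ln[Kd(U)/Kd(T)] is zero within error, so I will report that the methyl is dispensable and approve the bait.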